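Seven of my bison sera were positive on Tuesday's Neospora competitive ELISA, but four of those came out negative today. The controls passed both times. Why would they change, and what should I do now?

Most likely those four lie near the cut-off, where ordinary variation between runs can flip a result even when controls pass. Compare their percent inhibition on both days, along with the raw control ODs.

1. If they moved only a few points, say from 34% to 27% around a 30% cut-off, they are simply borderline.
2. If most samples shifted together, suspect timing, temperature, conjugate dilution or a changed lot. Check the negative control particularly, since its OD sets every inhibition value.
3. If only those four changed substantially, suspect a plate map error, pipetting or poor mixing after thawing. Neighbouring wells suggest a dispensing or washing fault, and a well that misses conjugate looks positive in this format.

Rerun all seven in duplicate or triplicate with a few negatives, using fresh aliquots if available. Bring reagents to room temperature, mix and spin the sera, change their positions, and put negative controls at both ends to reveal drift. If Tuesday's run looks technically faulty, repeat its negatives too.

Accept results that are clear and reproducible, and report any still straddling the cut-off as inconclusive. For those, request an immunoblot or IFAT, or rebleed in three to four weeks, since a cattle cut-off may not suit bison exactly. If weak positives keep failing confirmation, bison serum may be blocking nonspecifically at the concentration used for cattle, so titrate known negative and positive bison sera to see whether diluting further clears the false positives without losing true ones. Aliquots of a weak positive make a useful extra control for future plates.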